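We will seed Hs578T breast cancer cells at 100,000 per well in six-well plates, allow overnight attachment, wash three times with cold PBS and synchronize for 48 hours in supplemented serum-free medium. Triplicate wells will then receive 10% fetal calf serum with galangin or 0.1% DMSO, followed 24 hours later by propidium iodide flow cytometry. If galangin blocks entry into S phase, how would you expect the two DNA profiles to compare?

Propidium iodide reports DNA content, so I need the cells to start mostly at 2N and the controls to have moved on by harvest. Serum withdrawal should enrich G0/G1, and after serum returns I'd expect S-phase entry at roughly 12–20 hours. Sampling at 24 hours should catch many controls in S or G2/M, before most have divided and returned to 2N.

I wonder first whether 48 hours without serum would kill the cells instead of pausing them. To spoil the comparison, it would have to leave few cells able to restart. That seems unlikely for an established carcinoma line in supplemented medium, after overnight attachment. Both groups undergo the same starvation, detached cells largely leave with the medium change, and fragmented DNA falls below the G1 peak. Modest losses would reduce my yield without creating a difference between treatments.

I also wonder how completely these cells arrest, since Hs578T carries mutant HRAS and p53. Some may keep cycling, but I only need a substantial G1 population that responds to serum. A leaky minority would soften the contrast without reversing it, and a well harvested at the end of starvation would show the baseline. Starting from 100,000 cells, with two days of little growth, crowding should not prevent the controls from restarting either.

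So if galangin blocks S-phase entry, I expect the treated cells to keep a dominant G0/G1 peak, with few cells between 2N and 4N and a small G2/M peak, much like the starved baseline. The DMSO controls should show a smaller G0/G1 peak and clearly more cells in S and G2/M. As a rough illustration, that might be 75–85% in G0/G1 with galangin against 40–55% with vehicle. I'd read that difference as failure to enter S phase, although DNA content alone won't tell me whether the cells are held in G0, G1 or at the G1/S boundary.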